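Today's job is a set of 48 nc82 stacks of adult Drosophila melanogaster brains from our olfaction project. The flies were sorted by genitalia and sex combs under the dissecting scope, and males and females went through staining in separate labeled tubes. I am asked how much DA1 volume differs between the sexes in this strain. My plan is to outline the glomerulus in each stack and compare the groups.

The clearest sex differences in nc82 stacks lie in the protocerebral arch, ring and lateral junction, so I would inspect those first if I had to infer sex from the images. Relying on DA1 for that would cause avoidable mistakes. These flies, however, were sexed before dissection, and DA1 is itself the quantity of interest. I will go ahead as planned, tracing it with the labels hidden, averaging the two sides for each fly, and reporting the difference between males and females with a confidence interval.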